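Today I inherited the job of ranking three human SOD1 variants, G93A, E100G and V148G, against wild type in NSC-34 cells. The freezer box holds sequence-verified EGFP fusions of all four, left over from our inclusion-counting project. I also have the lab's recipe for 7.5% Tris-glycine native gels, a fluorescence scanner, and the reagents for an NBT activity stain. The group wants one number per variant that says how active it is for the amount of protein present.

The ready-made plasmids are tempting, but I need tdTomato versions. In this gel system, SOD1-EGFP lands too near endogenous mouse SOD1 to quantify. My scan would look clean because the mouse enzyme is not fluorescent, yet I would be calculating (fusion activity + overlapping host activity) / fusion fluorescence. Spillover equal to a variant's own activity would roughly double its score, so the weakest variants should be flattered most. SOD1-tdTomato separates well enough. I will save the EGFP set for imaging and denaturing blots.

1. I will transfect the four tdTomato fusions, adding inactive G85R-tdTomato and untransfected cells as controls. For a positive control, I will pool and replate wild-type cells after six hours and give half of them 0.5 µM CuATSM.
2. At about 48 hours, I will lyse in cold 100 mM Tris, pH 7.5, containing 0.1% Triton X-100 and protease inhibitors, and spin out debris.
3. I will use a 4.5% stack over a 7.5% resolving gel, both pH 8.8, running at 4°C for 30 minutes at 60 V and 2.5 hours at 125 V.
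4. I will scan fluorescence first, stain that gel with NBT/riboflavin, and overlay the images.
5. Support for this tag is only qualitative, so I must see no clearing at fusion positions in either negative control. Otherwise, I will change the gel percentage or run length. A dilution series will show me where both signals are linear.
6. I will locate monomers, dimers and oligomers, since a mutant may be mostly monomeric and dimers alone could miss most of it.
7. Leaving out the mouse band, I will divide background-subtracted fusion clearing by its fluorescence for the same species in every lane, then normalize to that gel's wild type.

I will list dimer fractions alongside the ranking. My numbers will describe activity per soluble fusion, which depends on copper loading, so I cannot call them intrinsic catalytic rates.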